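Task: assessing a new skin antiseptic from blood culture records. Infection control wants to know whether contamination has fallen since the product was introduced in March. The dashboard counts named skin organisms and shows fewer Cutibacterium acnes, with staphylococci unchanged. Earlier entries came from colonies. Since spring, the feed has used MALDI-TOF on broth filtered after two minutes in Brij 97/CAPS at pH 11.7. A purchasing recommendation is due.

These counts arise only when an organism grows, remains on the filter and yields a recognisable spectrum. C. acnes can drop out at the middle stage. Although sturdily walled, it is reported to disintegrate in this buffer and drain away, as Neisseria meningitidis often does. A simple before-and-after comparison could credit the antiseptic with a laboratory loss.

Most importantly, rebuild both periods from colony results, including anaerobic subcultures of untreated broth. Retrieve the bottles logged as unidentified. For each period, divide contaminated sets by all sets collected, using one definition of contamination. If the decline disappears, the dashboard offered no evidence of benefit. If subcultures are missing, state that the C. acnes trend cannot be assessed.

Not every laboratory sees this loss, and its cause is poorly documented. Check yours by seeding blood-containing bottles with each skin species counted, plus an Escherichia coli control. Repeated direct failure with identifiable colonies implicates the preparation. Keep affected species on colony identification, because harsher extraction after filtering will not bring them back.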